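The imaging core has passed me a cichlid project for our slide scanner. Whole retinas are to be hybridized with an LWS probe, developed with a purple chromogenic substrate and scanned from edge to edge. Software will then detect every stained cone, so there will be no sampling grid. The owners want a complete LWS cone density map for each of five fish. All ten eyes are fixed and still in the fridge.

A complete scan removes sampling error, but it can only find cells that reach the slide. Purple detection still follows a harsh hybridization procedure, which seems to dislodge photoreceptors in patches. My software would faithfully draw those patches as valleys and might put the summit in the wrong place.

The decision that matters is therefore to hold back one eye from each fish before staining starts. On the stained side, I need to establish which cone type carries LWS, and in what fraction of intact cells, across all regions. If virtually every double cone has exactly one purple member and single cones have none, I'll scan the reserved retina unhybridized, photoreceptors upward, and have the software count double cones by outline. Pairs per mm² then equals LWS cells per mm².

Should LWS occupy just a local subset of identical-looking cones, I'll have to map the stain, confirm the pattern across fish and call the densities probable underestimates. I don't know how much this protocol loses, so I'll compare partner eyes region by region.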